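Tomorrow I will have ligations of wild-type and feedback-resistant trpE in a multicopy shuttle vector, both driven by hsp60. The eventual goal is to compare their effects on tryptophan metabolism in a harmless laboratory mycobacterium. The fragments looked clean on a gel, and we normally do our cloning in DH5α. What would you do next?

Desalt the mutant ligation and electroporate most of it straight into your mycobacterium, plating all the cells. Verify colonies there by junction PCR, then digest and sequence amplicons covering promoter and insert. DH5α also expresses genes from hsp60, so it may accept the wild type yet give no correct mutant, probably because uncontrolled TrpE is toxic. Do not assume that rich medium or leaving out the second subunit prevents this. The evidence is limited, but you can check by transforming DH5α with a little of each ligation and seeing which constructs come back.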